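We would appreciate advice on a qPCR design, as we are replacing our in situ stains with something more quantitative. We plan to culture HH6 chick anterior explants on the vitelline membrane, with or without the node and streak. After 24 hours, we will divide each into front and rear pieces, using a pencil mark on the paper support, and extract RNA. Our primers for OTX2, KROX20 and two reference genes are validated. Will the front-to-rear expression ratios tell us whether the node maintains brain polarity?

They can do so only if the tissue stays in order. When the excision slot is open and the explant has space to expand, the neural plate halves fold on their own, collide anteriorly and grow back into the slot. OTX2-expressing tissue often ends up behind the hindbrain. Your rear tube would then be rich in OTX2, mimicking a polarity change, and extraction would destroy the anatomy that explains it. Your pencil mark cannot detect this movement.

The essential precaution is to rejoin the halves and confine them tightly.

1. Set up filter-paper (EC) cultures. Cut immediately in front of the node and emerging axial mesendoderm, continue down each side of the streak past the prospective neural plate, and angle outwards and backwards through the area opaca.
2. Discard the excised piece, and remove yolk and saline on and around the explant.
3. Draw the two sides together with an eyelash knife until the slot disappears.
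4. Touch a soldering iron at about 250°C to the membrane, making small spots that enclose the whole explant near its edge. Leave no side unguarded, because the extraembryonic tissue spreads outwards.
5. Verify that the edges still meet, mark anterior and incubate for about 24 hours.
6. Photograph each explant before dividing it, and log unhealed ones separately.
7. Assay CHORDIN in both pieces, and keep positive explants apart in the analysis, since they may contain residual or regenerated node.

Confine your stage-matched, node-bearing explants in the same way, and add confined intact embryos to check that the barrier permits normal patterning.

This remedy has been illustrated but not quantified, and closure has not been tested apart from tight confinement. Use both, and choose a burn distance in pilots that keeps the slot shut without damaging tissue. Stain some pilots to confirm OTX2 lies ahead of KROX20, and film if it does not. Normal ratios in CHORDIN-negative explants would mean only that the node is unnecessary for coarse order from excision onwards.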